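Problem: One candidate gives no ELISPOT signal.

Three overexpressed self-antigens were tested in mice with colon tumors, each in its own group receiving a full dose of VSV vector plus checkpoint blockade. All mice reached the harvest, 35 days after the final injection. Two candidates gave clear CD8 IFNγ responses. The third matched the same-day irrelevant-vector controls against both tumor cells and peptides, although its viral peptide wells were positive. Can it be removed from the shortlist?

Yes, remove it. A negative result can mislead when spleens are taken around day 10, especially if pooling has lowered the dose of each vector. Responses to a VSV-encoded self-antigen may still be building then and only become detectable by about day 30.

These spleens were taken at day 35, after a full dose, so the candidate has already had that opportunity. The positive wells show that vaccination and the assay worked, and there is no borderline signal to follow. Record it as negative in this model and proceed with the other two.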